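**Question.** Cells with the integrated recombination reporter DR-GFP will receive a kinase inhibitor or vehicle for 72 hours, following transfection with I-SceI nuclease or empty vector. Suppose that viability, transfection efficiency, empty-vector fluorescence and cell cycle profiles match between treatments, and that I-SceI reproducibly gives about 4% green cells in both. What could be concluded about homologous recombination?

**Model answer.** An unchanged indirect signal can conceal two opposing effects, because a treatment may boost the readout while suppressing the process. Birabresib may do this in glioblastoma EJ2-GFP cells, where it produces green cells without nuclease that could make up for any lost through inhibited repair.

Such masking requires the drug to raise background. Here the empty-vector wells contain the same reporter and receive the same exposure without nuclease, and their fluorescence is unchanged. Nothing extra is present to fill a deficit.

The ordinary comparison with vehicle is therefore appropriate, and plasmid remeasurement is unnecessary. Conclude that this dose and exposure have no detectable effect on recombination at the reporter, and give the drug-to-vehicle ratio with its confidence interval.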